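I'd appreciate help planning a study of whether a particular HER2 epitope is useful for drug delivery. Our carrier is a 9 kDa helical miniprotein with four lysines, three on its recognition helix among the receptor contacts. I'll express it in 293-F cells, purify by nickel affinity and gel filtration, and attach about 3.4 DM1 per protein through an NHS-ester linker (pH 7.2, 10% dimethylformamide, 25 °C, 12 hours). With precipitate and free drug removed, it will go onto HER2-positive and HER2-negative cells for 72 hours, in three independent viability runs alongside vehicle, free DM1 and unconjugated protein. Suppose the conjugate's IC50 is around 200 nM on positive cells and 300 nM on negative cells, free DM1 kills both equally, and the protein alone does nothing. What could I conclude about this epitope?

The result only tests the epitope if the conjugate still binds it, so first consider where the drug goes. An NHS ester has at most five amines to react with here: four lysines and the N-terminus. At 3.4 DM1 per protein, even if both sites away from the recognition helix filled first, an average of 1.4 of its three lysines would be modified. Most molecules will therefore have lost a positive charge and gained roughly 1 kDa of hydrophobic linker and drug among their receptor contacts. That is likely to weaken binding severely, and could also disturb such a small fold.

Your numbers fit that explanation. IC50s of 200 and 300 nM differ only 1.5-fold, as expected if killing comes mostly from nonspecific uptake or released drug. They also fit a conjugate that binds well but rarely reaches lysosomes, and your controls cannot separate these possibilities. Free DM1 shows that the lines are equally sensitive, while the unconjugated protein shows only that the carrier is not toxic.

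I would change the chemistry before running this. Put a single cysteine on the face opposite the recognition helix, or on a terminal spacer, and attach the drug there. Compare the finished conjugate with unmodified protein by surface plasmon resonance or a cell-binding titration, and confirm that it is monomeric. If affinity is retained, measure internalisation and viability, adding excess unconjugated protein as a competitor to test whether killing depends on HER2.

From the study as planned, you could conclude that this conjugate has little HER2 selectivity, but you could not judge the epitope's usefulness, because the coupling has probably damaged the surface that recognises it.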